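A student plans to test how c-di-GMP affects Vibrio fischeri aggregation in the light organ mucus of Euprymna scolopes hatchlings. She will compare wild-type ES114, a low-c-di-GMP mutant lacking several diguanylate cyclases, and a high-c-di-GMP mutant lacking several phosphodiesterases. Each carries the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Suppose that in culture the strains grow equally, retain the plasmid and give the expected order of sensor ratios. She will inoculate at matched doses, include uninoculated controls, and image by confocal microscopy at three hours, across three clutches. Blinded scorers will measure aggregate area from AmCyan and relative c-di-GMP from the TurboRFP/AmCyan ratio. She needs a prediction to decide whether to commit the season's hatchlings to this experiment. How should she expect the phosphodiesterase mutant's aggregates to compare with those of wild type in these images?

High c-di-GMP promotes cellulose production and reduces motility in V. fischeri, so the natural prediction is that the phosphodiesterase mutant will collect in larger clumps. The direction is not guaranteed, because normal aggregation in the squid depends on the Syp polysaccharide, which need not rise along with cellulose. Equal growth, plasmid retention and matched doses make differences in cell supply unlikely over three hours, and the uninoculated animals will reveal any host fluorescence.

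That prediction, however, describes the mutant without its sensor. Reporters of this kind use riboswitches that bind c-di-GMP, and a molecule held by reporter RNA cannot also activate cellulose synthase. A multicopy plasmid making many such transcripts could therefore weaken the phenotype she wants to see. How much depends on how quickly the cyclases replace what is bound.

Does using the same plasmid throughout cancel this? It may not, since lowering free c-di-GMP could remove the mutant's extra stickiness while barely affecting wild-type aggregation. The correct order of sensor ratios shows that the strains still differ, but it does not show that the mutant retains enough free messenger to make excess matrix.

The fluorescent proteins bring a second risk. Heavy TurboRFP production may reduce the cyan signal, so the mutant's aggregates could appear smaller when outlined in AmCyan. Blinding cannot correct this, and it would also hide a true enlargement.

She should therefore expect any enlargement to be muted in these images, quite possibly to the point that the mutant resembles wild type. I am unsure how strong the effect will be, but fairly sure that a null result would be uninterpretable. Before committing the season, she should use part of one clutch to compare wild type and mutant, each carrying either the sensor or a plain constitutive fluorescent marker. If the sensor narrows the difference, she should measure area with the plain marker and obtain ratios from separate animals.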